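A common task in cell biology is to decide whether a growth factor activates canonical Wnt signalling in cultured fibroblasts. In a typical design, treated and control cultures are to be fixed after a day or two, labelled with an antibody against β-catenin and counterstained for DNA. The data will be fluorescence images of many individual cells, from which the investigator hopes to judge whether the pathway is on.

Most people begin by comparing nuclear brightness. Yet in CCD-18Co intestinal fibroblasts, 48 hours of TGFβ brightens nucleus and cytoplasm without activating canonical Wnt transcription. Because laboratories obtain differing results, check your own cultures. Using secondary-only controls for background, calculate:

ratio = (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)

A proportional rise throughout the cell leaves this value unchanged. Compare it with vehicle within each experiment and present it beside both intensities. Report activation only when AXIN2 mRNA or a TOP/FOP reporter confirms it.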